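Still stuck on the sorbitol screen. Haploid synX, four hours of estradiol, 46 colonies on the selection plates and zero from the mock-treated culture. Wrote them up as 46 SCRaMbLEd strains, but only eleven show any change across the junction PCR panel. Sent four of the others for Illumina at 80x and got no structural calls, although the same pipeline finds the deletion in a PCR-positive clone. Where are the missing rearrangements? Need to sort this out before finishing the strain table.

They probably aren't missing. Those four, and perhaps most of your 46, are likely unrearranged. Recombination kills or slows many cells, favoring those that escape it, such as cells with mutated Cre, or mother cells if your promoter is daughter-specific. The empty mock plate doesn't measure that background within the induced culture. At 80x, with a pipeline that finds your known deletion, similar deletions are unlikely to have been overlooked.

That deletion doesn't validate every event type, though, so make one more pass through the existing data. Plot depth for each loxPsym segment and for every chromosome against the genome median, since an extra synX or native chromosome produces no new junction. Then extract reads containing loxPsym and check that the flanks on either side are parental neighbors, which catches inversions a caller can miss. Call SNPs and small indels across the genome against your own parent too. A variant shared by all four would suggest siblings from one spontaneous mutant.

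At the bench, restreak all 46 without selection, lose the Cre plasmid, and spot dilutions on sorbitol beside the parent. Clones that now behave like the parent were probably physiological escapes or carried an unstable aneuploidy. Stable tolerance with a parental synX points to a mutation or copy number change. Check DNA content by flow cytometry as well, because diploidization is invisible in relative depth. Backcross any interesting clone that stays unexplained and sequence tolerant and sensitive spore pools.

Why unrearranged cells grow only after induction is unclear. Next time, include an estradiol-treated strain without Cre and plate equal viable counts from three independent cultures. To enrich for rearranged clones, add a URA3/LEU2 cassette between inverted wild-type loxP sites, which Cre flips from Ura+ to Leu+, and select on sorbitol without leucine. Expect fewer colonies, and still genotype them, because the switch records only Cre activity.

You can finish the table now by calling them 46 isolates recovered on sorbitol after Cre induction. List eleven as rearranged by junction PCR, noting the one confirmed by sequencing, four as having no structural variant detected by PCR or 80x Illumina, and 31 as having no change detected by PCR and not sequenced. Those 31 could still carry events outside the panel, and four genomes are too few to exclude that, so report 11 of 46 (24%) as a minimum. Give retested tolerance its own column, since even in the eleven the rearrangement may not be the cause.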